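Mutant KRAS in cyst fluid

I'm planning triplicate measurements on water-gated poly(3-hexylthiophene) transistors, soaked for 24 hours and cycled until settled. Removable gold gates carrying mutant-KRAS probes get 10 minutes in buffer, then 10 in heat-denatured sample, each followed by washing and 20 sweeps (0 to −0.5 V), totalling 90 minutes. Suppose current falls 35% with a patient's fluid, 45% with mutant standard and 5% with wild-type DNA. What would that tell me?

We can start with what this kind of measurement assumes: a steady semiconductor, and a gate whose surface changes only when its probes bind something. Conventional transistors get that steadiness from encapsulated silicon. Our polymer sits in water, where swelling and charge trapping can lower the current over repeated sweeps.

Could that give us 35%? Much of the change happens early, and we have already soaked the devices and cycled them until settled. The sweeps stay within a mild voltage range, and the wild-type run experiences the same 90 minutes of handling while losing only 5%. Drift would have to be about seven times that entire response, and appear selectively in the patient and mutant runs. It is an unlikely explanation.

Hybridisation assays are also built around clean, single-stranded DNA, so we should ask whether cyst fluid behaves similarly. Its DNA starts out double-stranded, which our heating addresses, but it also brings mucins and other proteins that can stick to gold. The removable gate keeps these away from the polymer, and washing removes loosely held material. What remains would have to cause about 30 percentage points of signal, three quarters of the standard's net response. That is a lot for a properly blocked, washed gate, although purified wild-type DNA does not test it. The same fluid on a gate carrying an unrelated probe would, and that is worth including before attaching a result to a patient.

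We would read these numbers as a presumptive positive for the KRAS mutation that the probe targets. The standard shows that the sensor responds, the wild-type result shows sequence discrimination, and the patient's response lies well above that background. We cannot turn 35% against 45% into a concentration or mutant fraction, since the response may saturate. Confirmed mutant KRAS would support a mucinous cyst, but would not by itself establish cancer.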